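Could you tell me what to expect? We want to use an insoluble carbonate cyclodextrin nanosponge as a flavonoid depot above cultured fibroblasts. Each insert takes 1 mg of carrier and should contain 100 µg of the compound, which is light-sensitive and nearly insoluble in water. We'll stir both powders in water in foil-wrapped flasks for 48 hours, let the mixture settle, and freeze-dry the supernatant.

Photodegradation is the obvious fear, but your foil deals with that. I'm more concerned that the loading liquid scarcely dissolves what it must deliver. Entry into a solid network is probably open only to dissolved molecules, so a medium that favours binding can still load badly.

Water is that medium here, and your settling step loses the heavier loaded particles too. Expect something nearer 20 µg per insert than 100. An underdosed culture could then make an active compound look useless.

Dissolving the drug completely seems to count for more than water's push into the cavities. An ethanol soak with filtration can raise loading about tenfold, although each new drug needs testing. First confirm that a pinch of your polymer stays insoluble and manageable in absolute ethanol. Then stir 5 mg/mL carrier in a fully dissolved 10 mg/mL flavonoid solution for 48 hours, still under foil. Filter, dry the solid for three days at 25 °C, and measure its drug content before filling the inserts.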